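A measurement that can't tell inside from alongside credits a structure with its neighbours' contents.

Bacteria cultured from a ground-up lymph node seem to have entered its immune tissue. However, the dissected node includes a capsule and attached vessels where bacteria lodge, so the colony count overstates entry.

Likewise, protein in the supernatant of gently permeabilized cells seems to be free in the cytosol. Small transport vesicles stay there too after a moderate spin, and their enclosed cargo inflates the total.

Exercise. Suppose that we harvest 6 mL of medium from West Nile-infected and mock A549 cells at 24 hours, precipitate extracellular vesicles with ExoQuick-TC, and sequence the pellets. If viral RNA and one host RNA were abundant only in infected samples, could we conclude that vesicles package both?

Solution. No. Location is being inferred from joint recovery, which counts whatever comes along. Virions precipitate too, joining the sample as the capsule joins the node. They add genomes, and possibly host RNA, to infected pellets only, exaggerating packaging.

These virions happen to be more heat-sensitive than vesicles. Add RNase A to clarified medium at 1 U/mL, without detergent, then heat at 56°C for an hour. Heat alone removes infectivity but leaves traces of viral RNA. Spin at 3,000 × g for 15 minutes and precipitate the supernatant, treating mocks identically. Confirm clearance by RT-PCR and plaque assay, then retest the host RNA. Whether untreated vesicles carry viral RNA remains unanswered.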